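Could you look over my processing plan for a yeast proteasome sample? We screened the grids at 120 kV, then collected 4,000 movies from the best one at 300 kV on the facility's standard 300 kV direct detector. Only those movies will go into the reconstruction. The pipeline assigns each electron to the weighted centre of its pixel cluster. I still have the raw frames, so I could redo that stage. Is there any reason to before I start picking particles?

No, your existing counts are suitable. I would recount if that detector had recorded the movies at 120–200 kV. There, broad events with faint tails are more frequent, their weighted centres miss the entry point, and it pays to distribute one count uniformly across each event of five or more pixels.

Your 120 kV session only selected a grid. Everything entering the map was acquired at the detector's design voltage, where recounting offers little. Run motion correction, estimate the contrast transfer function, then pick and refine as you normally would.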